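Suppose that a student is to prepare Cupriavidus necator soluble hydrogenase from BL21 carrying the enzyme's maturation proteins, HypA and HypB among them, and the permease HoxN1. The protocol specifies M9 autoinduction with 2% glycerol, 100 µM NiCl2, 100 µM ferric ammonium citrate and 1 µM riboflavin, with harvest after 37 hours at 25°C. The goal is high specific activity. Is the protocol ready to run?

One ingredient is supplied far beyond what the product can hold. Such a surplus helps in some expression systems and harms in others, so it cannot be treated as free insurance.

Here, even 30 mg/L of a 200 kDa enzyme would contain just 0.15 µM nickel. Uptake is incomplete, but 1 µM suffices, and with HoxN1 present, 25–100 µM substantially depresses activity and impairs growth. The student risks wasting the permease's benefit. The IPTG-induced regulatory hydrogenase can profit from 100 µM even with a permease, a difference that remains unexplained.

The protocol should be amended to a provisional 1 µM. Because evidence from different laboratories is mixed, the student should first test 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate, measuring growth and specific activity. Good extracts of a permease strain give about 4–7 U/mg, and the lowest dose achieving the maximum should be adopted.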